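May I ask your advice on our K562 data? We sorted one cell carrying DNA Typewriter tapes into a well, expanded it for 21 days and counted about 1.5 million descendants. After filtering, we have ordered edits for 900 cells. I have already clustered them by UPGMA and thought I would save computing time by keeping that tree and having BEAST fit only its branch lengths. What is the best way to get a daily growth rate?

Let BEAST rearrange the tree as well. Fitting an editing model to a locked UPGMA topology can overstate growth twofold or more. The suspected reason is that wrongly grouped cells share few leading edits, so the model dates their ancestors near the start and sees a burst of divisions.

Run SciPhy with topology and times both free, a 21-day origin, a rate for each tape and unequal insertion probabilities. Budget roughly two weeks, or subsample randomly and accept less precision.

For a cheaper answer, build UPGMA from order-aware distances, stretch all branches by 21/root height, and fit a birth-death-sampling model without altering those times. Its dates may run early, its interval ignores tree uncertainty, and early saturation or changing editing rates could spoil it.

Either way, estimate the sampling fraction, then repeat with it fixed at 900/1,500,000 for comparison. Imposing the counted value can bias growth, perhaps because filtering is uneven.

Report r, birth minus death, with its interval. This advice rests on little evidence, so confirm that exp(21r) is near 1.5 million and ln(2)/r is about a day.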